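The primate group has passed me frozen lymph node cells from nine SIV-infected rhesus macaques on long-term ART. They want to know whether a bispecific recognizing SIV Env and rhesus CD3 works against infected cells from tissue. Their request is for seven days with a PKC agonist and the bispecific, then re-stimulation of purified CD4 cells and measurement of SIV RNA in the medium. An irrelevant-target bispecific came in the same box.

These cells will be stimulated twice, and the first round may change their answer to the second. In human blood cells, a PKC agonist alone can reduce the later RNA output in some donors. The evidence is limited, and I cannot assume it carries over to macaque nodes. If it does, similar values with active and control molecules could mean either that the drug failed or that little response remained to remove. I have to check in every animal, because one cannot stand in for another.

First, I will divide each sample among replicate cultures of vehicle (V), agonist only (A), agonist with irrelevant bispecific (C), and agonist with active bispecific (T). Both bispecifics go in at the same concentration, and antiretrovirals stay in throughout.

Second, after the week I will isolate CD4 cells from all four arms, plate equal live numbers and re-stimulate for three days.

Third comes the ratio that governs my interpretation, A/V. I will mark animals whose drop exceeds replicate scatter, using a cutoff chosen before I see T.

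Fourth, I will inspect C. If it differs much from A, CD3 engagement may be acting without the target. If it is near the quantification limit, I cannot resolve a further decline.

Fifth, I will take replicate medians, compute 100 × (1 − T/C) and run a rank test on the T and C wells.

Finally, I will present all animals, combined and separated by agonist effect, with no exclusions. A null in a marked animal leaves killing unresolved, so I should ask now for samples from more animals.

Small samples can lose A, but must keep V. C/V is a workable substitute, though using C in both ratios lets noise inflate the contrast between groups. I will also warn that lower RNA does not prove death, and that proviruses first activated at re-stimulation can conceal real killing.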